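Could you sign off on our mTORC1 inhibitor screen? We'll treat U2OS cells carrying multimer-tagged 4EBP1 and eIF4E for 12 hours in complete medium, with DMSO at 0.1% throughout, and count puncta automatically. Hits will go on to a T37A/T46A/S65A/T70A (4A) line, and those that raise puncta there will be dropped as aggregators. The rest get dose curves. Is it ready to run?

One step discards compounds on the word of a control whose insensitivity you haven't measured. Suppressing a response seldom erases it, and an amplifying system can turn the leftover into a sizeable signal. In engineered bacteria, T7 promoters go on expressing under saturating repressor, and the harder they are driven, the further they sit above the assumed background.

Your suppression is the four alanines, and your amplifier is multivalent clustering. If mTORC1 retains some hold on the mutant, true inhibitors will add puncta, and you'll label the very compounds you want as aggregators.

So it needs a pilot first. The 4A reporter can respond to mTORC1 inhibition, probably through unmapped sites, which would invalidate your counter-screen. The picture across labs is mixed, so test your line with vehicle and 50 nM Torin1 for 12 hours at matched expression.

For an always-on control, change all 4EBP1 serines and threonines to alanine, and confirm equally high scores in that pilot. Since a saturated control can hide aggregation, catch aggregators with the nonbinding Y54A/L59A mutant. Keep compounds that raise puncta in both wild type and 4A until you have blotted endogenous phospho-S6K and phospho-4EBP1.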